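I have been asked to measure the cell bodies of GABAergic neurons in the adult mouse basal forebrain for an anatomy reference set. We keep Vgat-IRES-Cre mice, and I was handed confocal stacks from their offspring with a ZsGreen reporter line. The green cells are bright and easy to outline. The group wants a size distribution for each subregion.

Green here means that Cre was active at some age, including development. This cross can label most local cholinergic neurons, which would contaminate my distributions. I will instead inject adults with about 30 nl of Cre-dependent fluorophore AAV, wait four weeks as I would for patching, and confirm identity by Vgat in situ hybridization. For a cholinergic set, a ChAT-Cre cross would usually match virus, with nearly all labeled cells being cholinergic. Results vary between labs and animals, though, so I would verify either label with ChAT staining.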